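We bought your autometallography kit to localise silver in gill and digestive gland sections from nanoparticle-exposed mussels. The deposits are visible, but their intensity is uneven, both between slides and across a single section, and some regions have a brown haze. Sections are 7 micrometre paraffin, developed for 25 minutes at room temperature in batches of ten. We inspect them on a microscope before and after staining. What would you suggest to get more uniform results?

My best bet is that the developer is depositing silver spontaneously, which produces haze and worsens with light, warmth and time. I'd address these causes in order:

1. Development is running too far. Mix the developer immediately before each batch, keep it dark at a fixed temperature, and compare 10, 15, 20 and 25 minutes on adjacent sections. Stagger slides so each gets the same time.
2. Dewaxing or coverage is uneven. Use three changes of fresh xylene, rehydrate fully, and keep sections level and generously covered, or immerse them.
3. Contaminants are seeding deposits. Use acid-washed glassware, plastic forceps and several deionised water rinses, since chloride precipitates silver.
4. Residual silver is darkening afterwards. Rinse promptly, treat with 5% sodium thiosulfate for 5 to 10 minutes, and wash well.

To tell these apart, run a blank slide and an unexposed mussel section alongside your samples. Haze on bare glass implicates the developer or contamination, while patches that move between adjacent sections suggest dewaxing or coverage. Photograph fields during your initial inspection too, because brown already present in digestive gland is probably lipofuscin. Deposits that repeat in the same tubules may be real biological variation.

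If haze persists, dip slides in 0.5% gelatine and dry before development, then wash it off in 40°C water. Include a section from one reference block in every batch.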